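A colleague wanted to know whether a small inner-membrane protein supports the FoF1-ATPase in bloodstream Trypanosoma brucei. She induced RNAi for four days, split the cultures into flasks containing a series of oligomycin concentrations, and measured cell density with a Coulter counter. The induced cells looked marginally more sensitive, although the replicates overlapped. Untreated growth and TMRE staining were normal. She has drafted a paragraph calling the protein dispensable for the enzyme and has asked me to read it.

The conclusion is premature. These cells can lose over nine tenths of a subunit without changing growth or TMRE staining, and even then the oligomycin EC50 may only halve. A moderate defect would look just like her result.

She should repeat the counts with carboxyatractyloside, which inhibits the ADP/ATP carrier that delivers the enzyme's substrate. Strong depletion can lower that EC50 by an order of magnitude or more. Cells with few complexes plausibly cannot tolerate a restricted ATP supply, although this explanation is unproven.

Intact cells need up to millimolar concentrations, so she should check solubility and use small cultures to limit cost. She needs nine or ten threefold-spaced doses, with induced and uninduced cells run together, each normalized to its own drug-free control. The statistic is EC50(uninduced)/EC50(induced), assessed against replicate parental log ratios.

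Little evidence backs the approach so far, and running a viable OSCP knockdown with both drugs will show whether it works in her hands. If her line shifts, blue native and carrier immunoblots should follow, since a carrier defect could also sensitize it.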